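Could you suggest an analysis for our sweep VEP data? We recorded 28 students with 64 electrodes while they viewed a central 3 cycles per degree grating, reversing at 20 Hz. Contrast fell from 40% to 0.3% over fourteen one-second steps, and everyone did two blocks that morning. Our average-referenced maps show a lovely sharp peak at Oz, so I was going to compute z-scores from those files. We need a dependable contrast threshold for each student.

That sharp peak is a reason to try a local reference first. Your present files retain shared occipital noise, which can bury the weakest responses. Fix bad channels, then take the mean of Oz, O1, O2, POz and Iz away from every channel. Including Oz merely rescales the resulting approximate Laplacian. Expect fewer microvolts but potentially higher z-scores, because noise can shrink more than signal. Use each student's best single electrode, never the cluster's average. Keep this reference if z-scores and between-block ICC(3,1) improve on those from your current files.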